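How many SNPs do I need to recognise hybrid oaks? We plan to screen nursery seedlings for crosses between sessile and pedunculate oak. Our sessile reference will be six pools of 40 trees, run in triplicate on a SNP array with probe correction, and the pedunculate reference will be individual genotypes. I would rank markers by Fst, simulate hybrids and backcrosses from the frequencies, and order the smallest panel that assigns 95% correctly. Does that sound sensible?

**Best answer:** That calculation could leave you ordering too few SNPs. Pooled array frequencies can exaggerate Fst despite replicates and probe correction, making simulated hybrids too easy to recognise.

See whether this affects your oaks by typing the trees from one or two pools individually at the candidate SNPs. Calculate Fst both ways against the same pedunculate reference. If the pooled value is no higher, keep your frequencies. If it is higher, or you cannot retype, try this workable though unproven precaution:

1. Change sessile frequencies of 0 and 1 to 0.025 and 0.975.
2. Replace every sessile frequency f with the first draw from Beta(200f, 200(1 − f)) that lies nearer the pedunculate frequency.
3. Simulate the parents, aiming for Fst to fall by at least your measured gap, or about 7% without one. Reduce the 200 for a larger fall.

Simulate assignment with both original and shifted frequencies. In either case, repeat with stands that had no part in ranking the SNPs. Order the smallest panel that reaches 95% in every run.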